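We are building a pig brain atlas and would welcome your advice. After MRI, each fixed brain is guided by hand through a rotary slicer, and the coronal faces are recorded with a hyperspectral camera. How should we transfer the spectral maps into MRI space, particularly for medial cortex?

Plan on two registrations per face, using left and right 3D masks. Even with a flat blade, the halves may shear lengthwise and spread apart, producing a step that one smooth surface misses.

Use a band with good gray-white contrast. Conclude each registration by refining sparse control points within and through the plane simultaneously, allowing well beyond 3 mm in depth. Then apply T = wT_left + (1 − w)T_right, fading w from one to zero across the fissure. Support for this is qualitative, so test it on medial landmarks withheld from fitting.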